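To learn how quickly brain connections come and go, microscopists photograph glowing nerve terminals in young mice on successive days. But the spots can travel, and each traveler enters the books as one connection lost and another formed.

To learn how much diversity a virus loses inside mosquitoes, geneticists first sequence the blood that the insects are fed. Rare changes, probably from oxidation of the RNA, can be counted as variants, so diversity that may never have existed later seems to vanish.

In each, imperfect matching is mistaken for biological change.

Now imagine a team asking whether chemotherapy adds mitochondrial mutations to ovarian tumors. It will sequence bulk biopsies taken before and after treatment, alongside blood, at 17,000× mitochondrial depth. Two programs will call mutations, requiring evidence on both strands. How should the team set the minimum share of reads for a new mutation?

Whenever thousands of comparisons can each announce something new, occasional slips may outnumber true arrivals. An error hovering near the cutoff can pass filters as the suspect RNA changes do, then appear in just one biopsy like a relocated spot. Chemotherapy would get the blame.

Despite great depth, paired programs, matched blood and strand checks, tumor mitochondrial calls at 1–5% can include artifacts. Their known mark is excess T-to-G changes, whose cause remains unsettled. The team should start at 5%, then compare the substitution patterns at 1–2%, 2–3% and 3–5% with those above it. It should go lower only if every added range matches, both before and after treatment.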